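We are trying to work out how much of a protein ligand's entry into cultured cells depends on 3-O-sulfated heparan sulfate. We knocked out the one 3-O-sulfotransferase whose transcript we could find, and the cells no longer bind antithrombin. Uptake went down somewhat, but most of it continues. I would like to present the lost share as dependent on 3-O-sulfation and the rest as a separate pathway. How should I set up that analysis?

Splitting uptake that way could credit a separate pathway with entry that still uses 3-O-sulfate. Your transcript assay and antithrombin can both miss the same surviving motifs, which may outweigh those you removed. How often this happens is poorly established, so check your own cells.

1. Purify heparan sulfate from both genotypes with a carbon-13 recovery standard. Add labeled standards for several 3-O-sulfated motifs, treat with heparin lyases I and II, then add labeled disaccharides.
2. Run LC-MS/MS after 2-aminoacridone derivatization. Insist on tetrasaccharides, because a routine disaccharide profile omits many relevant sites.
3. Calculate amount = (native peak area / standard peak area) × standard amount. Compare each species and the sum, and check recovery and N-, 2-O- and 6-O-sulfation.
4. Confirm that active enzyme restores uptake and inactive enzyme does not.
5. Use heparinase to see whether the continuing uptake needs heparan sulfate.

A rescued decrease shows that the deleted enzyme's products contribute. Describe the rest as uptake that persists without that enzyme, and leave its dependence on 3-O-sulfation open.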